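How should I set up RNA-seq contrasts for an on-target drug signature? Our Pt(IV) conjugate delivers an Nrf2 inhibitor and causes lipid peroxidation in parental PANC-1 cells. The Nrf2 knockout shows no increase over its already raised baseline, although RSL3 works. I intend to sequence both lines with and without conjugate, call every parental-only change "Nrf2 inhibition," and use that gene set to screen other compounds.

That contrast could put ordinary platinum damage genes into your Nrf2 signature, and your screen would then reward unrelated DNA-damaging compounds. Pt(IV) must be reduced to free either payload. Nrf2 loss can cut cystine import through SLC7A11 and slow this step, making both payloads' effects look parental-only. A raised baseline is compatible with that, and RSL3 merely rules out a saturated assay.

Run a pilot before sequencing.

1. Set up five arms per genotype at matched doses: vehicle, conjugate, cisplatin, inhibitor, and cisplatin with inhibitor. Use actual cisplatin, because a bare Pt(IV) control shares the need for reduction. A knockout that responds to cisplatin but ignores the conjugate suggests an uptake or activation problem.

2. Tabulate starting peroxidation, fold changes and absolute glutathione, with depletion expressed as 1 − treated/vehicle. No glutathione value proves or excludes slow activation, as live cells may use protein cysteines instead.

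3. Let uptake and release determine the design. Across several harvest times, measure total platinum in each line and quantify intact conjugate and released inhibitor by LC-MS. Platinum totals alone reveal only accumulation.

4. Bring in an Nrf2-overexpressing line, where the target changes without activation being starved. If the response weakens but remains, dependence may be only partial.

5. Check your compound's need for glutathione by repeating step 3 in parental cells after buthionine sulfoximine. The literature is divided, and your conjugate may activate normally.

With comparable uptake and release, the genotype contrast supports Nrf2 dependence, though you should still use the cisplatin arm to flag platinum genes. With lower release at equal uptake, the contrast is confounded by active dose, so derive the signature from the free inhibitor arms. Should the inhibitor suppress Nrf2 targets without causing peroxidation, describe it as a possible sensitizer to platinum. Meanwhile, all you can claim is that the knockout lacks the peroxidation response.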